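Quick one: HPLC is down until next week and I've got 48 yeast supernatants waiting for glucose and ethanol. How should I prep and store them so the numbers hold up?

Get them cell-free and freeze them tightly capped at -20 °C, where both glucose and ethanol will keep for weeks. The main risks are leftover yeast consuming glucose and ethanol evaporating.

1. Keep the samples on ice and spin them today for 5 minutes at about 13,000 g, cold if possible.
2. Pass them through 0.2 µm syringe filters. Avoid vacuum filtration or heating, which loses ethanol.
3. Split each between two screw-cap tubes with O-rings, about three quarters full, so you have a backup.
4. Freeze a few aliquots of a known glucose and ethanol standard alongside them to reveal any storage loss.
5. On the day, thaw them capped and vortex well, because freezing leaves concentration gradients. Spin down any precipitate and transfer to vials, capping as you go.

With 48 samples, the run may take most of a day, so cool the autosampler or load in batches, and repeat a standard every 10 to 12 injections.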